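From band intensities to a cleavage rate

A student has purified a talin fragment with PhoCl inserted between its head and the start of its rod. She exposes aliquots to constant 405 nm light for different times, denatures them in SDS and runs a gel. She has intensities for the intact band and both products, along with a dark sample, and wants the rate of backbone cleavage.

Keep PhoCl and fit the usual exponential. Uncertain release favors AsLOV2-Zdk2 when loaded fragments must part quickly inside cells, but here SDS separates every cut molecule.

Constant illumination cuts each remaining cleavable molecule with probability k dt, so dN/dt = −kN and N(t) = N(0)exp(−kt). If a fraction A is cleavable, the cut fraction is therefore F(t) = A[1 − exp(−kt)].

Calculate F as summed product intensity divided by the total of all three bands, subtract the dark value, and fit A and k. This rate describes cutting alone.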